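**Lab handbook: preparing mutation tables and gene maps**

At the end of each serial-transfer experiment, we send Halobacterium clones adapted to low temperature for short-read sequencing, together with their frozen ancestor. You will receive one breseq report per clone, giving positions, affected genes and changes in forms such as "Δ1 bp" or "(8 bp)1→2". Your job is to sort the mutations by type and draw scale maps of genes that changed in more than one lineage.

1. **Set aside every short one-to-two-copy call before counting indels.** Our organism has active insertion sequences (IS), which often duplicate their target. The report can show that duplication without mentioning the element between the copies, understating the added DNA about a hundredfold.

2. **Label calls of about 8–11 bp as probable IS insertions.** This is the decision that most affects your totals. These lengths match known Halobacterium targets, and other sizes recurring at unrelated loci also deserve attention. Include 9 bp calls, however harmless they look. Changes in homopolymers or existing repeats are usually slippage.

3. **Open the alignments with clipped bases and mates visible.** Length is only a clue, and nobody knows how often it misleads. Reads entering opposite ends of an element from the two flanks indicate insertion. Reads crossing both adjacent copies, anchored in unique DNA on each side, indicate a true tandem duplication.

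4. **Run PCR on key sites and on representatives of each length.** Include the ancestor for comparison, and put primers in unique flanking DNA because elements recur elsewhere. Allow extension for several kilobases so that large products can form. Expect an element to add 0.5–2 kb, sometimes over 3 kb, and a tandem copy to make almost no difference.

5. **Sanger-sequence both ends of enlarged products.** This reveals the element, its orientation and its flanking repeats, which duplication length cannot establish.

6. **Draw the element between the repeats and call the gene interrupted.** The new length is ancestral length + element length + one target length, since the ancestor already had one copy. For example, 900 + 1,400 + 8 gives 2,308 bp.

7. **Enter each insertion once, as confirmed or inferred.** Its duplication and junctions describe the same event. Record the breseq version and reference annotation, which may affect whether elements get named. Remember that this screen misses elements that create no duplication.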